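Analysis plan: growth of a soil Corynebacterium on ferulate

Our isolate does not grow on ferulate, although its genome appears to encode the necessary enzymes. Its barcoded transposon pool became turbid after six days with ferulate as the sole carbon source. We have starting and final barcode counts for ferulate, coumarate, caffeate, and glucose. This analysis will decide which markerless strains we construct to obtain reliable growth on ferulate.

Because most mutants cannot grow, even a feeble grower may score enormously. We will therefore retain every regulator with ferulate fitness above 1 and t above 4. As a partner for the leading repressor, we will favor one enriched strongly on coumarate or caffeate, neutral on glucose, and adjacent to catabolic genes scoring negatively. We will construct both single deletions and the double together, since a partner can be essential yet do nothing alone. Evidence for such pairing is limited, so replicated growth curves against the parent will decide. We will keep a single if it matches the double.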